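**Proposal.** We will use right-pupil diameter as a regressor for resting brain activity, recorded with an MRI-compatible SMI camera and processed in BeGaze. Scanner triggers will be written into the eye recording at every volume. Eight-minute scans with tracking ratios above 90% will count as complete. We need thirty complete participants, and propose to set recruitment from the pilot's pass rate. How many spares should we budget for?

**Review.** Clock drift would be most reviewers' first objection, but a trigger at every volume answers it. My concern is that the sample size depends on an automatic definition of "complete". Where one class of absence is left out of the loss column, anything misfiled there is left out too, and estimated attrition comes out too low.

Resting participants may close their eyes or lose tracking for long spells. If those spells are classed as blinks, you will recruit too few spares and fit brain activity to partly empty regressors.

With SMI's RED250, the ratio takes no account of time lost to blinks, whose duration is apparently uncapped. A near-perfect rating can coexist with a third of one eye's signal missing. I suspect the same of your camera, though that needs testing.

In the pilot, calculate the share of each scan with a positive right-pupil diameter and no blink label, before interpolation, and compare it with the ratio. List the longest blinks, taking five seconds as a provisional limit. Then divide thirty by the fraction of participants who meet both that limit and 90% directly measured coverage, and recruit at least that many.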